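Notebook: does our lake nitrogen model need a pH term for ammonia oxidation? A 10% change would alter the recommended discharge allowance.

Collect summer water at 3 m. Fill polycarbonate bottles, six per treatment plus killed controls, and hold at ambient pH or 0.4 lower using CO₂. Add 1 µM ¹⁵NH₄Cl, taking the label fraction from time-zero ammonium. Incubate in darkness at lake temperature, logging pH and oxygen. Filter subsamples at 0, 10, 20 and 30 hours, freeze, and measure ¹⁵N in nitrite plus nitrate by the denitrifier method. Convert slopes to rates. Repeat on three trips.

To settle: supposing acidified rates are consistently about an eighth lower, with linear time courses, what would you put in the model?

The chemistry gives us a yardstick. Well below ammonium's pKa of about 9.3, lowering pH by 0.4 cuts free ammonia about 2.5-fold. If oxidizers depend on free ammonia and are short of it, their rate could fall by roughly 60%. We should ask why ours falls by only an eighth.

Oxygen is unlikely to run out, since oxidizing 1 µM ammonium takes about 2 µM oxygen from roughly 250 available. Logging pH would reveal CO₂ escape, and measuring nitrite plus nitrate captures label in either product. Partial saturation could explain a small response, but need oxidation have changed at all? Each slope is the oxidation rate multiplied by ammonium's ¹⁵N fraction, and we know that fraction only at time zero. Summer plankton keep releasing unlabeled ammonium for all 30 hours, and pH may alter that release. If the fraction averages 90% of its starting value in controls and 79% in acidified bottles, identical oxidation looks an eighth slower. Four time points would barely show the curvature, and every replicate and trip could share the bias.

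I would put no pH term in the model yet. We do not know that dilution differs, but this design cannot separate it from inhibition. Measure ammonium's ¹⁵N fraction at 0, 10, 20 and 30 hours in both treatments, divide each slope by its time-averaged fraction, and add a term only if the decrease survives.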